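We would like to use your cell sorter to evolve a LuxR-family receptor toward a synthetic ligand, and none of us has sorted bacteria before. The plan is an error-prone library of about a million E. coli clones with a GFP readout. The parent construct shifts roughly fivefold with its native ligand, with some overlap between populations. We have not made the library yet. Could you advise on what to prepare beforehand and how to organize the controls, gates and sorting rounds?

Please book a pilot before making the library, since a fivefold shift with overlap is workable but needs several rounds. Bring nonfluorescent cells, uninduced and induced parent, and a 1:100 mix of induced and uninduced cells to test gating and recovery. Send us the strain and biosafety details first.

If the receptor is strongly expressed from a high-copy plasmid, also bring a version with a much weaker receptor ribosome binding site, such as B0033. Excess activator can raise background and depress induced GFP, so this may separate your populations. It can cost sensitivity and hide weak hits, so compare dose responses and adopt it only if you can use plenty of synthetic ligand.

- Aim for two to three mutations per gene, mutagenising only the receptor and keeping its start codon fixed, and freeze the library in aliquots.
- Induce in early log phase for a fixed three to five hours. Dilute into filtered PBS at roughly 10 million cells per mL, and bring the same controls every session.
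- Trigger on side scatter, use logarithmic scales and gate narrowly on scatter so that clumps don't pass as bright cells.
- For round one, use a high, nontoxic synthetic ligand concentration and keep the brightest 1 to 5%. Screen ten million cells, which takes about an hour at 3,000 per second.
- Next, sort without ligand and keep the dim majority, because constitutive mutants will otherwise take over. Include native ligand here if you want switched specificity.
- Alternate for four to six sorts, lowering the ligand and tightening positive gates to 0.5 to 1%.

Collect into SOC, recover for an hour before adding antibiotic, plate a sample for viability and freeze every round. Finally, test about 96 clones and retransform the best to confirm them.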